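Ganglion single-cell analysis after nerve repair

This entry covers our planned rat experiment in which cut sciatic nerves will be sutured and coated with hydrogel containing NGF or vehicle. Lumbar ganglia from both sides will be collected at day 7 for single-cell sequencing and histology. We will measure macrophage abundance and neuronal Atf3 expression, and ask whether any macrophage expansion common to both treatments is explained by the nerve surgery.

1. Include identically repaired rats without gel, since hydrogel may contribute. Buffer-soaked collagen beside the spine raises ganglion macrophages beyond surgery alone. Collagen resorption or buffer acidity could be the attraction.
2. Evaluate macrophages independently of Atf3, because early ATF-3 rises similarly with or without that sponge.
3. Compare vehicle gel with repair alone to isolate the implant, then NGF with vehicle to isolate the drug. Confirm with blinded CD68-positive counts per area.
4. If repair-only rats are unavailable, label the shared expansion "surgery plus implant", since opposite-side ganglia control for neither separately.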